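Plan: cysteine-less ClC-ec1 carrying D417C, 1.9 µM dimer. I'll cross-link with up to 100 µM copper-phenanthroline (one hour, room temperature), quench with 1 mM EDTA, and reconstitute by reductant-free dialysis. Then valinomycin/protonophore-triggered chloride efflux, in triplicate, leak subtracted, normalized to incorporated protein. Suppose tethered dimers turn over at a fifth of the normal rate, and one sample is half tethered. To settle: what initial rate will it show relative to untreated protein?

Let's put two populations on the board. Half the dimers run at full speed and half at one fifth, so we get 0.5 + 0.1 = 0.6. Initial fluxes add, provided we measure before the vesicles with fast transporters empty.

Now suppose we got a wrong number despite tidy triplicates, leak subtraction and protein normalization. None of those sees the tethered fraction changing during dialysis. Without reductant, the disulfides should survive, but free cysteines could keep oxidizing, including in our untreated reference. EDTA suppresses the metal catalysis, and dialysis removes the reagent. Even if the reference became 10% tethered, we would get 0.6/0.92, or about 0.65, so only extensive oxidation would change the picture. A nonreducing gel of the final liposomes would reveal that.

We could also have linked separate dimers or damaged the protein independently of tethering. At 1.9 µM, encounters between dimers should compete poorly with neighbouring cysteines within one, and the cysteine-less background removes the main alternative oxidation targets. Neither looks likely to matter much.

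We should therefore expect an initial rate of about 60% of untreated protein, per amount incorporated.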